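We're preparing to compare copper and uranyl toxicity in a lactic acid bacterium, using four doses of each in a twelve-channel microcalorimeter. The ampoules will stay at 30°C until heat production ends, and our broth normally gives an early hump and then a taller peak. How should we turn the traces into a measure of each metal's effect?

Your cultures pass through distinguishable stages, so be careful about reducing each to one value. When ingredients of a summary respond differently, they dilute or cancel one another. Mice in choice tasks show how far this goes: they tend to switch sides after errors when engaged, yet adding their disengaged spells can reverse the apparent tendency.

The customary score, early exponential rate, similarly combines maximal rate with nutrient saturation, which can move oppositely. It also ignores your taller peak. It could register copper's slowing of early growth while making uranyl look inert, although uranyl can strongly alter a later phase.

Give every phase two parameters instead. Plot heat flow against cumulative heat, which removes delays, and treat the hump and peak as consecutive segments without resetting the heat. Fit each for maximal rate and half-saturation constant, the inverse measure of apparent affinity, excluding transitions and late tails. Aim for a residual standard deviation below about 1.5% of peak power. Then compare both parameters with the corresponding control phase at each dose.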